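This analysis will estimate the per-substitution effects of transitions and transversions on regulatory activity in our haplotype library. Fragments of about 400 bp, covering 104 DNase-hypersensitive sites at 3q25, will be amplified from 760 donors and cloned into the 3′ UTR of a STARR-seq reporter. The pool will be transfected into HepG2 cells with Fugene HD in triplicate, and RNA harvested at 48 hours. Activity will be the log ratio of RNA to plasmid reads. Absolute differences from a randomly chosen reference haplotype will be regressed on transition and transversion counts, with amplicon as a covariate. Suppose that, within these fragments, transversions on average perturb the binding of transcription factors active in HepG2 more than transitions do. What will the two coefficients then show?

Let's follow a fragment through and see whether any step treats the two kinds of substitution differently. We start with PCR, which adds errors, often transitions, and can swap segments between haplotypes. False haplotypes could dilute the transition coefficient, but they would have to form a sizeable part of the analysed set. With a proofreading enzyme and 400 bp fragments, individual errors should be rare beside real donor alleles. Amplification and cloning biases in abundance largely cancel when we divide RNA by plasmid.

Growing the plasmid in bacteria leaves it without mammalian CpG methylation, so CpG transitions act mainly as ordinary sequence changes. Fugene and foreign DNA can stress cells and provoke innate signalling, but every haplotype shares the same cells, and that gives us no obvious preference for either substitution class.

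Next, the insert sits in the 3′ UTR, so it is also part of the RNA we count. A substitution could change a microRNA site, splicing or stability over those 48 hours. To reverse our result, those effects would have to favour transitions enough to outweigh the binding difference. We have no reason to expect that, since either class can break an RNA motif, and transitions are, if anything, gentler on RNA pairing. These fragments were also chosen as open chromatin, which enriches for transcription factor sites.

Finally, taking absolute differences turns noise into a positive floor. The intercept and amplicon terms absorb much of it, while the remainder compresses small effects. A random reference adds scatter, but a transition remains a transition in either direction, so it favours neither class.

We should therefore expect both coefficients to be positive, with the transversion coefficient larger. Transitions being more common mainly improves the precision of their estimate, because each slope is already per substitution. Both will be small averages over many nearly neutral variants, so we should test their difference directly and read it as a difference in the magnitude of reporter change, without implying activation or repression.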